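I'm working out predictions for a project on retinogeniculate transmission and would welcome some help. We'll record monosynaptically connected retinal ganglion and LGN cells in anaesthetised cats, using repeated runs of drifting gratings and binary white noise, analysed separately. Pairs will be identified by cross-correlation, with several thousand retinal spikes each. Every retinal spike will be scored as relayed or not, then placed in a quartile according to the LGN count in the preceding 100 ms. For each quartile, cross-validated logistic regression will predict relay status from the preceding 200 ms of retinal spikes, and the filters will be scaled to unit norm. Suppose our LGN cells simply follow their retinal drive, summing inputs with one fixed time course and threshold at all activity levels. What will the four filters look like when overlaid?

Let's write down our supposed cell. It weights recent retinal spikes with one fixed kernel, adds some noise, and fires if the sum crosses a fixed threshold. The regression estimates that kernel from the probability of relay given retinal history.

We might worry that sorting by LGN count manufactures differences, since we are selecting on the cell's own output. High-count quartiles will certainly contain shorter retinal intervals and more relayed spikes. But we count only preceding LGN spikes, and the regression already sees the retinal history that drove them. Once we know that history, the count adds essentially nothing about the present spike. Sorting changes which inputs we sample while leaving the rule intact. To reshape the filters, we would need a substantial extra dependence, such as adaptation, bursting or slowly varying excitability, which our supposed cell lacks. Any modest difference in fitted offset or gain goes into the intercept or is removed by unit-norm scaling.

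We should also ask whether each quartile samples the kernel adequately. Quiet periods contain fewer short intervals, and gratings correlate the time bins, so some fits will be noisier or more smoothed. With roughly a thousand spikes per quartile, that should mainly affect the weak tail and fine detail. Running the recorded retinal trains through a fixed-kernel simulation would show us how much scatter to expect.

So we expect the four filters to overlie one another within estimation error, for each stimulus. They should peak at short lags and decay with the same time course, without systematic narrowing as activity rises.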